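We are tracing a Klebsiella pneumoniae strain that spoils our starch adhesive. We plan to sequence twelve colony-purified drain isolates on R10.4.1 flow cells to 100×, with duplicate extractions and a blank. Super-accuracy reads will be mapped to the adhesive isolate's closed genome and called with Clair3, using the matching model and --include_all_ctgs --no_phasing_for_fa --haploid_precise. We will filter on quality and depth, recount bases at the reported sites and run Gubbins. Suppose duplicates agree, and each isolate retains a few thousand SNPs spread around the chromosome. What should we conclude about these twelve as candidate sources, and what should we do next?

A few thousand SNPs is far beyond what separates an isolate from its recent source. K. pneumoniae typically accumulates a handful of substitutions per genome per year, so a link within your plant should usually show tens at most. The question is whether an artefact could make up the difference.

Methylation can cause systematic nanopore miscalls that would survive both duplicate extraction and recounting. With R10.4.1 super-accuracy reads at 100×, however, I would expect tens of these, perhaps hundreds in an awkward strain. That could blur a close match but is very unlikely to create thousands of differences, and the same goes for residual errors in a reasonably polished reference. Recombination can introduce thousands of SNPs at once, but in blocks, whereas yours are dispersed and survive Gubbins. Mixed cultures fit poorly with colony purification, and --haploid_precise tends to discard mixed sites, shrinking the distance. Even a hypermutator would struggle to diverge this far during a spoilage problem.

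The real risk is extending the result from the isolates to the drains. A drain biofilm can hold several Klebsiella lineages, and twelve colonies could easily miss a minority strain. The spoiler could also be entering with an ingredient or persisting inside equipment.

You can confidently exclude these twelve as the recent source, without short-read confirmation or changes to the pipeline, while leaving the drains themselves open. Put the next effort into wider sampling of the starch, make-up water, tanks, transfer lines and drains, taking several colonies from each positive site through the same workflow.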